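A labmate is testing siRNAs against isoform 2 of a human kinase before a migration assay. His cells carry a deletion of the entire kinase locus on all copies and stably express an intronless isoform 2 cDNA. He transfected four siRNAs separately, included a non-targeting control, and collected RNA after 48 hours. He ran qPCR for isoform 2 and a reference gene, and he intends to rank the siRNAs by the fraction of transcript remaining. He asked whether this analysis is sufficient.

His analysis suits these cells. Extra assays are needed when a cell expresses several isoforms of the targeted gene, because an siRNA matching one can raise or lower the others and skew their ratio. Here the native locus is gone, and the cDNA supplies only isoform 2. No sibling transcript can respond, so he can proceed with ordinary knockdown validation.

1. Confirm that the siRNA sites and the qPCR amplicon lie within the expressed construct, since cDNA constructs often omit native untranslated regions.

2. Treat the RNA with DNase and include controls without reverse transcriptase. An integrated, intronless cDNA gives the same amplicon as its transcript, so contaminating DNA would make knockdown look weaker.

3. Check that both primer pairs amplify with similar, near-complete efficiency, and that the reference gene is stable across treatments.

4. Average the technical replicates and subtract the reference Ct from the kinase Ct to obtain ΔCt. Subtract the non-targeting control's ΔCt to obtain ΔΔCt.

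5. Calculate the fraction remaining as 2^(−ΔΔCt). Percentage knockdown is 100 times the difference between one and that fraction. A ΔΔCt of 2, for example, means that a quarter remains and knockdown is 75%.

6. Complete three independent transfections, including an independent control transfection to show the background variation. Report each siRNA separately with its spread, since potency is often uneven.

7. Rank the siRNAs as planned, and confirm loss of the protein at the time when migration will be measured.

8. Take all the effective siRNAs into the migration assay. Off-target effects on other genes remain possible, so look for agreement across reagents. The deletion line without the cDNA is a useful control if he has it, because any siRNA effect there cannot come from depleting this kinase.

He can then report the remaining fraction directly as the measure of isoform 2 knockdown.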